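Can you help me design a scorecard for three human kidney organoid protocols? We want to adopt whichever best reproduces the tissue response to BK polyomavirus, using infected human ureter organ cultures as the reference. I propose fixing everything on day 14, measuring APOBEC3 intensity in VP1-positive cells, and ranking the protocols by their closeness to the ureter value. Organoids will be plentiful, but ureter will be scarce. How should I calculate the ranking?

Your reference needs changing before any ranking will be useful. At day 14, ureter has extensive viral protein and next to no APOBEC3, so an organoid that never responds could win. By day 21, APOBEC3 is widespread around infected cells undergoing extrusion, predominantly in neighbours without viral antigen. Measuring only VP1-positive cells would leave out most of the response you want to reproduce.

1. Plan the ureter harvest for about day 21, and check that choice on one donor. Fix infected and mock pieces on days 14 and 21 and stain them with a positive control. Accept day 21 if APOBEC3 near extruding cells is above both the earlier sample and mock. If you find viral protein but no extrusion or APOBEC3, waiting longer may help.

2. Stage the reference sections. Nuclear inclusions, disintegrating nuclei and VP1-positive cells detaching from the surface are practical signs of the foci you need.

3. Give each organoid protocol its own time course, with matched mocks, continuing until cell damage is visible. Kidney organoids need not follow the ureter's calendar.

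4. Co-label APOBEC3 and a viral antigen, using the same antibodies and imaging settings throughout. Define a neighbour beforehand, for example as an antigen-negative cell within a fixed distance of an infected one.

5. At late-stage foci, calculate the APOBEC3-positive fraction separately for infected cells and neighbours. Subtract the matched mock fraction from each.

6. For each protocol, take the absolute difference from ureter for each of those two values and add them. A smaller total means a closer match. Repeat across independent batches, and list the time to response separately.

7. Record which APOBEC3 proteins your antibody recognises. Models do differ: infected immortalised HBLAK cells induce APOBEC3B with no detectable APOBEC3A, a distinction that a shared stain would hide.

Build the scorecard on ureter fixed at about three weeks, with neighbours included, and rank the organoids at a comparable stage of damage.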